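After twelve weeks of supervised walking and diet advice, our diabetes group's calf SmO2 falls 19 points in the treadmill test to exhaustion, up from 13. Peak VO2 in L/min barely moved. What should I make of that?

My best bet is that they now walk longer and reach a harder stage, so the calf has more opportunity to desaturate. After dieting, thinner calf fat may also contribute. Better local oxygen extraction is plausible too, but a bigger fall alone doesn't establish it, because SmO2 reflects the balance between delivery and use. All three fit an unchanged peak VO2, since walking can improve economy and calf endurance without raising whole-body capacity.

The quickest check is to overlay each person's two tests and compare SmO2 at identical speeds and gradients.

- If the curves overlap and the second simply continues further, the extra work explains it. Lower VO2 at matched stages would point to better economy or less weight to carry.
- If SmO2 is similar or higher at matched stages but ends lower at a similar peak workload, greater extraction capacity becomes more credible, provided calf fat is unchanged.
- If the biggest changes are in those who lost most calf fat, suspect an optical effect, since thinner fat lets the sensor see more muscle. A few millimetres may matter, and similar falls at short and long optode spacings don't rule it out, because fat can blunt both. Adjust for thickness if you measured it, or state that its contribution is unknown, and check that probe placement matched.
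- If the starting value rose while the minimum stayed put, look at warm-up, skin temperature and resting perfusion. Report baseline and minimum separately.
- If SmO2 falls earlier and recovers more slowly, especially with calf pain, check for peripheral arterial disease. Include toe pressures, as calcified arteries can make the ankle-brachial index misleading in diabetes.

Also calculate peak VO2 per kilogram, which weight loss may have improved, and compare peak heart rate and respiratory exchange ratio to see whether effort was similar.

For now, report a larger measured SmO2 fall at exhaustion, with a confidence interval for the paired change, and be cautious about crediting the programme without controls. Next time, add ultrasound fat thickness, a fixed-workload stage and a repeat baseline test. If you want to claim better mitochondrial capacity, measure recovery kinetics with repeated brief cuff occlusions.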